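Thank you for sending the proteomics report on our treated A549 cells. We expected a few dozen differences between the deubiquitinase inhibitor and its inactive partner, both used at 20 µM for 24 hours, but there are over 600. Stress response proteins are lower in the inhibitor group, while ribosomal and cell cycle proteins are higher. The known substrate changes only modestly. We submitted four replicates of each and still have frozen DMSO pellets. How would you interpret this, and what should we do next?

My leading interpretation is that the inactive partner is stressing the cells. Lower stress proteins with higher ribosomal and cell cycle proteins in the inhibitor group is equally a stressed, growth-arrested control group. A compound that is inactive against your enzyme can still hit other targets at 20 µM for 24 hours.

The inhibitor could instead be protective, though that is less likely in otherwise unstressed cells. A label swap is also worth excluding, especially if the substrate moved in the wrong direction. The present comparison cannot separate these, so I would proceed as follows:

1. Submit four DMSO pellets, provided they come from the same experiment. They should run alongside retained material from both treatments so that batch differences don't confuse the result. If DMSO resembles the inhibitor, the partner is responsible. If it resembles the partner, the inhibitor is driving the changes. If it differs from both, both compounds are active.

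2. Check your harvest records in the meantime. Lower cell counts or protein yields with the partner would support toxicity or arrest. Verify the sample key, and confirm the identity and purity of both stocks by LC-MS.

3. Titrate both compounds from about 0.1 to 20 µM against DMSO, at 4 to 6 hours and at 24 hours. Measure cell number and blot for the substrate and two of the strongest stress hits. You want the lowest dose that moves the substrate while the partner still resembles DMSO.

4. Confirm engagement with a ubiquitin activity probe or by measuring substrate ubiquitination. A modest abundance change doesn't mean the inhibitor failed, since ubiquitination can change without much degradation.

5. Repeat the proteomics with all three groups at that dose, preferably at the early time to favor direct substrates.

If the partner has no clean window, use DMSO as the baseline and confirm hits with a structurally unrelated inhibitor or a knockdown. For now, please don't report the 600 proteins as effects of deubiquitinase inhibition.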